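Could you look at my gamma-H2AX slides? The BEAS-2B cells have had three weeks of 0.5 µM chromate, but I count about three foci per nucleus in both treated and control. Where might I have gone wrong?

I can't see the slides here, but my best bet is that background foci are hiding a small effect. Three per nucleus is plausible in cycling BEAS-2B cells, because S-phase cells make gamma-H2AX without treatment. You may have done nothing wrong.

Start by rescoring your existing images blind, with one threshold and at least 100 nuclei per replicate. Compare the fraction with more than five or ten foci, since averages can hide a damaged minority, and score pan-nuclear staining separately. Integrated DAPI intensity will roughly separate G1 from later cells. Next time, pulse with 10 µM EdU for 30 minutes and co-stain for 53BP1, then compare within each phase, as chromate breaks arise largely in S and G2.

The next possibility is that the staining isn't reporting damage. The quickest test is a positive control, either 10 µM etoposide for an hour or 2 Gy with fixation 30 minutes later. If that doesn't give an obvious increase, titrate the antibody from around 1:500, include a no-primary control and check for saturated images. Fixing in 4% formaldehyde for 15 minutes, then permeabilising in 0.2% Triton for ten, usually works.

If the positive control works, look at exposure. Chromate can be reduced to poorly absorbed chromium(III) in stored medium, so add it fresh at each feed, keep it present on the coverslips and fix about 24 hours after the last dose. Run previously untreated cells with 5 µM for 24 hours alongside to test the stock. Match confluence too, and wash gently, because damaged cells detach easily.

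If both controls respond and the three-week cells still don't, accept that this dose may give no sustained increase, through repair, adaptation or loss of damaged cells. Micronuclei are then a better readout of accumulated damage, and you can take a first look in the DAPI channel of the slides you already have.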